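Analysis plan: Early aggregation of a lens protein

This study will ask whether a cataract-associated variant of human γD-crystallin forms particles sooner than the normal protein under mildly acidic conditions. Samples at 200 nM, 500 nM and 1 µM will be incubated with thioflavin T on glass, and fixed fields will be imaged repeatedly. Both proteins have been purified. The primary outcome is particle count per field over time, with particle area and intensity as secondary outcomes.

We will establish the lowest usable dye concentration before comparing the proteins, with 1 µM as the provisional choice. Each protein, at its lowest measurably aggregating concentration, will be incubated with 0, 0.5, 1, 5 and 10 µM thioflavin T. All reactions will be adjusted to the same dye level for endpoint imaging, which separates effects on growth from effects on visibility. We will accept the lowest concentration that allows live detection and matches dye-free growth on all three outcomes for both proteins.

Customary staining and plate-reader concentrations cannot be assumed harmless during assembly. Aggregation of dilute full-length p53 can be inhibited by 10 µM, although it tolerates 1 µM. Similar inhibition here could hide a difference between the crystallins. Whether it extends to them is uncertain, and no correction factor is available to repair affected data.

Weak signals will be handled by averaging about 50 frames of 50 ms and bandpass filtering. Particle intensity will be Σ(I − B)/B, for pixel intensity I and background B. A pilot of up to 72 hours will determine the observation window.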